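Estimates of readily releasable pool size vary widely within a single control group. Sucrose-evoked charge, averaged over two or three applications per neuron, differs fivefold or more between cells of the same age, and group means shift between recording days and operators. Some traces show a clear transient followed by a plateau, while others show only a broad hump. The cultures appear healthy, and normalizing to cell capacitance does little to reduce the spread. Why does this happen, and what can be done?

The likeliest cause is inconsistent sucrose delivery. Slow exchange smears the transient into a hump, confounding pool release with refilling.

- Standardize barrel distance, height and flow, and apply 500 mM sucrose for about 5 s. Check daily for coverage of the whole arbor with dye, and for open-tip exchange within about 100 ms. If repositioning sharpens a hump in the same cell, delivery is responsible.
- Use one integration and plateau subtraction rule for everyone.
- Allow at least a minute between applications, and check for decline before averaging. Measure series resistance just before each, since sucrose itself can raise it and shrink later responses. If it climbs, use only first applications.

Severalfold variation may remain because synapse number differs, and capacitance tracks it poorly. Normalize to synapse counts if needed, and interleave groups within each day and operator across at least three cultures.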